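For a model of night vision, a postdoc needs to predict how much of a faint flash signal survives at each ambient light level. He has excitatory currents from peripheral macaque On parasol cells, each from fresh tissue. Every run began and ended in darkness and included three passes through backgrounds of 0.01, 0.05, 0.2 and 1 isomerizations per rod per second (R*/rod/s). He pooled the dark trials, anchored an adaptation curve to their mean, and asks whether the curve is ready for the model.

Pooling all dark trials is the natural first move, but it can bias these predictions. Dark gain reflects a suppression of weak responses that appears to lessen after illumination, even when bleaching is negligible. The closing trials may therefore raise the anchor, making the model exaggerate how much signal ambient light removes. Agreement between opening and closing trials would not prove stability either, since rundown could offset the rise.

He should first compare the three blocks at 0.05 R*/rod/s, where responses are linear, using trials after gain has plateaued. Stretches with persistent shifts beyond trial-to-trial uncertainty should go. He should then refit G = Gmax/(1 + I/I0), with I as background and both Gmax and the halving level I0 free. An I0 around 0.08 R*/rod/s would be plausible.

The model should treat darkness separately, using only the opening trials at their stated flash strength, because dark gain is nonlinear and slightly below the peak. The history effect's size is not well established, so he should run both versions to see how far his predictions move.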